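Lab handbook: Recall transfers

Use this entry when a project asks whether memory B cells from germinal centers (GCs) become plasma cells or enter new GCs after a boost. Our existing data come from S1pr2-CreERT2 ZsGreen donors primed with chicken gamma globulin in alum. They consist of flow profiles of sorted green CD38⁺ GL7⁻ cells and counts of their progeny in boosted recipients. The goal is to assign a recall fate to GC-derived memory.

1. Separate donor memory cells by division history before transfer. S1pr2-CreERT2 also marks activated cells that bypass GCs, whether tamoxifen comes early or late. Perhaps half of each existing graft was GC-independent, so its progeny cannot be assigned one origin.
2. Use donors that also carry Vav-tTA and Col1a1-tetO-H2B-mCherry, because their mCherry halves per division under doxycycline.
3. Start dilution on day 6 with 2 mg doxycycline intraperitoneally, and maintain it for six days with 1 g/L in 5% sucrose water. Give tamoxifen on day 9 and harvest on days 12–19.
4. Divide green memory cells into mCherry-low and mCherry-high, against that donor's GC and follicular cells. Low cells are only predominantly GC-derived, because cells also proliferate elsewhere.
5. Omit isotype gates, which drop unswitched GC progeny, and bait gates, which can enrich GC-independent cells.
6. Test an aliquot for higher CD80, PD-L2, and mutation load in low cells, because experience elsewhere is mixed.
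7. Transfer equal numbers into separate recipients and boost, so each response traces to one fraction.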